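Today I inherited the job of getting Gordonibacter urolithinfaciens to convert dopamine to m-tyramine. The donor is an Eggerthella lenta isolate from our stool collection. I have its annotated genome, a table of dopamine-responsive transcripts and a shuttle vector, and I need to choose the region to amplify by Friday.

Gene labels predict poorly what this enzyme needs, so I will let induction set my boundaries. Subunits and regulators alone are inactive in Gordonibacter. All of dadhD–H must come too, including a helicase-domain gene and a hypothetical gene I would otherwise skip, whereas the important-sounding membrane anchor is dispensable. Neither the host's machinery nor the catechin cluster's accessory set fills the gap. I will amplify every dopamine-induced neighbor, covering dadhA–I with dadR and dadS, and confirm m-tyramine by LC–MS/MS before removing anything.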